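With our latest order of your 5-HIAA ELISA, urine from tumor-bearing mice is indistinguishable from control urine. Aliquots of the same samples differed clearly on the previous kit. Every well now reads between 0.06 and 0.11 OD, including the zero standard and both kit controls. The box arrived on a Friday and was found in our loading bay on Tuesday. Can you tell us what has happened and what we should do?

The kit most likely deteriorated during its four days in the loading bay, probably through loss of enzyme conjugate activity. The zero standard should give the highest signal in this competitive assay, so the run is invalid and says nothing about your mice.

- Mix a little conjugate with substrate. Little or no blue color within minutes confirms that one has failed. Strong color points to a failed antibody, a missed step, or azide in the wash buffer.
- Send technical support the lot and order numbers, raw ODs, and delivery history, and request a replacement for early in the week.
- Refrigerate it on arrival, and run standards and controls before committing samples.

Please set this kit aside and keep your remaining urine frozen and protected from light.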